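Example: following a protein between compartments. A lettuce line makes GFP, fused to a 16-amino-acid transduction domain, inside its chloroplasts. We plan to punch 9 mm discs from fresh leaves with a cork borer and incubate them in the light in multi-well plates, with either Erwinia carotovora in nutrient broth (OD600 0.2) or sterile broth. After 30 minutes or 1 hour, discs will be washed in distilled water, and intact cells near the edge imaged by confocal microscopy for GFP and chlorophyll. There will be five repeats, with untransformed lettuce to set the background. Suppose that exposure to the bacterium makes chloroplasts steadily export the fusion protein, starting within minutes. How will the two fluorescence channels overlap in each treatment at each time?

The imaged cells lie near a cut edge, where wounding could rupture chloroplasts and release GFP without any infection. To mimic export, however, that damage would have to affect intact cells, and do so mainly in the bacterial wells. The cork borer chiefly destroys the cells it passes through, and those are not scored. Both sets of discs also get the same cutting, broth, light and washing, so any leakage from handling would appear in the sterile controls too. Cutting therefore cannot explain a difference between treatments.

In sterile broth, GFP should overlap closely with chlorophyll at both 30 minutes and 1 hour, making the chloroplasts yellow in a green and red merge. With Erwinia, overlap should already be reduced at 30 minutes, with GFP appearing around the chloroplasts and in the thin layer of cytoplasm bordering the vacuole. By 1 hour, more GFP should lie outside and the overlap should be lower still, while chlorophyll stays in the chloroplasts. Untransformed discs should show chlorophyll with only faint green background.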